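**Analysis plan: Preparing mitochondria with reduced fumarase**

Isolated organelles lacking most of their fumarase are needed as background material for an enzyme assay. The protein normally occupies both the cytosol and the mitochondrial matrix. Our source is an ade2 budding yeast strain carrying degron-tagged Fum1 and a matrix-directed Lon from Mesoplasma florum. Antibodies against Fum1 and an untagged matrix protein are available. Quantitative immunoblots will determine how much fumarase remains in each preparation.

Only batches made from adenine-limited cells will be evaluated. The customary harvest from a well-supplemented, growing culture would probably yield mitochondria full of fumarase, because degradation in ade2 yeast awaits adenine shortage and slowing growth.

Cultures will reach OD600 1.2–1.5 in synthetic medium with 50 mg/L adenine. After reserving an uninduced aliquot, we will wash the cells into medium containing 0–2 mg/L adenine and 1% glucose, at approximately OD600 3. Isolation is provisionally set for four hours later. Because support for this schedule comes chiefly from GFP imaging in W303, hourly samples will establish the timing for Fum1. Strains lacking either the protease or the degron will be processed alongside.

Isolated mitochondria will be treated with proteinase K before blotting, since cytosolic fumarase could obscure the matrix loss in whole-cell lysates or cling to the organelles. We will divide the Fum1 signal by the matrix marker signal, then express that ratio relative to the simultaneously harvested protease-free preparation. This value will be reported as the fraction remaining.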